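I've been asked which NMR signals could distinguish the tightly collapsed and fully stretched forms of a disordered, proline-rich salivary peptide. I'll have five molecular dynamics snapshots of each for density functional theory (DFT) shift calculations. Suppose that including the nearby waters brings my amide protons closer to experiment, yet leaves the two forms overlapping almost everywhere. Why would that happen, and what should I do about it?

Matching experiment and distinguishing forms are different tests. With so few snapshots, explicit waters improve amide proton shifts while removing most of DFT's already weak separation. The likely reason is scatter from freezing a different water arrangement into each frame, though continuum solvent might instead exaggerate the gap by omitting hydrogen bonds to water.

I'll start with SPARTA+, since empirical predictors are faster and separate states better. For every nucleus, whatever its type, I'll divide the gap between state means by the pooled standard deviation and look for values above 3.29. Most will fail. For nuclei it doesn't cover, I'll use DFT with only the COSMO continuum, dielectric constant 78.4.

Labs get differing results here, so I'll first pick several residues, before seeing any DFT output, and run identical snapshots in continuum with and without waters within 4 Å. That can reveal a loss but won't explain it. If neither version separates the forms, I'll try other residues. Where useful separation survives, the waters stay. If it consistently drops, I'll screen without them.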